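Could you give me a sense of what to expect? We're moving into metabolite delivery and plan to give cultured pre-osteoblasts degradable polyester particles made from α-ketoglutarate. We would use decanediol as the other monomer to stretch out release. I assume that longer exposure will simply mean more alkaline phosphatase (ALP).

You could get less. With roughly 1 µm particles in mouse MC3T3-E1 cells, the 1,10-decanediol polyester can cut ALP substantially, whereas the 1,8-octanediol polyester increases it. Your cell type or polymer purity could change that, so check directly.

Prepare both at one size and apply 20, 60 and 120 µg/mL. After seven days, assess viability and ALP per cell against untreated cultures, PLGA particles and free diol equivalent to complete breakdown. Longer release counts only once a formulation is tolerated and works. Build on octanediol unless decanediol equals it on both counts.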